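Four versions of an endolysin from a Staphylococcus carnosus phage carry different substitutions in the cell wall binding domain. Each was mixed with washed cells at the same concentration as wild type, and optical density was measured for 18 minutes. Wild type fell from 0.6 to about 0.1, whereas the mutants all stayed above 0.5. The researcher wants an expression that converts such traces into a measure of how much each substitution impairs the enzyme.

First extend the recording to at least three hours, and further if curves are unfinished. The shape of the signal explains why.

Each cell scatters light until it bursts. Suppose bursting times follow a logistic distribution with center t0 and scale τ. This is a convenient description and proves no mechanism. The intact fraction is then

f(t) = 1/[1 + exp((t − t0)/τ)].

After correction for decay in enzyme-free wells, OD(t) = A2 + (A1 − A2)f(t), where A1 and A2 are the top and bottom plateaus. Its rate of decline is (A1 − A2)f(1 − f)/τ.

Well before t0, f is nearly 1, so the slope is nearly zero however steep the later fall. A mutant that waits an hour and then lyses completely thus looks inactive at 18 minutes.

The rate peaks at f = 1/2, giving (A1 − A2)/(4τ). At that rate, half the drop takes 2τ, so extending the tangent back to A1 gives a lag of t0 − 2τ.

Fit completed curves and report both quantities beside wild type. Long lags are not universal, so later runs can be shortened once you have seen the slowest mutant finish.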